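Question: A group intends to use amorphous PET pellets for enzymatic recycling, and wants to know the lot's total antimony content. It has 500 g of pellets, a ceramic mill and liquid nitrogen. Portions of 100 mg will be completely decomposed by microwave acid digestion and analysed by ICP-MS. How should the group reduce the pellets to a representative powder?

Model answer: A processed sample will stand in for the original, which misleads whenever processing changes something on which the measurement depends. Grinding PET can convert mobile amorphous material into a rigid form, probably through frictional heat, without raising crystallinity. Enzymes then work less well, so powders for hydrolysis need the height of their heat-capacity step at the glass transition compared with that of the pellets.

This powder may undergo the same change. However, complete acid digestion destroys mobile, rigid and crystalline regions alike, and rearranging chains neither adds nor removes antimony.

The group should sample throughout the lot, grind in the clean mill by whichever routine is convenient, mix well, and digest replicate portions with the usual blanks. No calorimetric comparison is needed.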